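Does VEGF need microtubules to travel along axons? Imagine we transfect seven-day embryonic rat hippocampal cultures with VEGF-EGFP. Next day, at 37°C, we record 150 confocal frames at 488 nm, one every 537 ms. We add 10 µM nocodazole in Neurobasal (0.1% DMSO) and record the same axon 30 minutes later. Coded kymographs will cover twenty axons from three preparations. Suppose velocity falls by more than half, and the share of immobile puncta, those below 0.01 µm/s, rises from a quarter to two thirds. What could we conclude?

Let's follow the fluorescent protein. It enters the endoplasmic reticulum, passes through the Golgi and leaves in vesicles. Some is secreted, and some loses fluorescence in acidic compartments, so our kymographs show the visible, packaged pool.

Nocodazole also disrupts the Golgi. Could we simply be cutting off supply, letting moving puncta leave while stationary ones stay behind? That could inflate the immobile share, but vesicles already along the axon would keep entering our field, and reduced supply would not slow those still moving. We should therefore calculate velocity among moving puncta, since going from three quarters mobile to one third would itself more than halve an overall mean.

Next, the protein is illuminated twice, with a solution addition and a wait between. Could that stop it without the drug? Each recording lasts only about 80 seconds, and 0.1% DMSO is usually well tolerated. Bleaching preferentially removes stationary puncta, which stay in the beam, and so works against our result. An effect this large from handling would require substantial injury, which is unlikely at ordinary laser power in axons that remain smooth. A vehicle-only repeat would confirm that.

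We can reasonably conclude that axonal transport of VEGF-EGFP depends substantially on intact microtubules. The remaining movement does not establish a microtubule-independent route, because stable axonal microtubules can survive 30 minutes of nocodazole. We have not identified the motor, and extending the result to native VEGF assumes the overexpressed fusion is packaged in the same way.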